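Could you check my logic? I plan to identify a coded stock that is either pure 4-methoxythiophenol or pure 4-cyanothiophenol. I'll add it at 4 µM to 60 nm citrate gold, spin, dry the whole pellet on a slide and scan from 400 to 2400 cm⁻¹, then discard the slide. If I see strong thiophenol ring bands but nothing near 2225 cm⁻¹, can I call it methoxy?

You are exchanging the surface layer of a charge-stabilized colloid, which can leave too little repulsion to keep it dispersed. With thiophenols on citrate gold, the outcome tracks the Hammett constant rather than polarity: electron-withdrawing cyano preserves the charge, while electron-donating methoxy costs most of the suspended gold at the spin. That is why dispersed tags are shortlisted by strongly positive σp before their spectra are considered.

Your gold may well aggregate, then. To mislead you, though, that would have to remove the sample from the beam or erase one band selectively. You are measuring the whole pellet, strong ring bands would show that the reporter is there, and clumping doesn't remove a nitrile group. Run it as planned, and if the ring bands appear without the nitrile stretch, label the stock methoxy.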